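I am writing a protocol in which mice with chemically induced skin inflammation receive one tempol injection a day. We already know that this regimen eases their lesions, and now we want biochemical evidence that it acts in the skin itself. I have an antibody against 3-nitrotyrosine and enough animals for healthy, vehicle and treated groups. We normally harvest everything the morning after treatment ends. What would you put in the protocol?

Harvesting the next morning treats nitrated protein as a running total of damage, and that assumption can hide essentially the whole effect. Tempol lowers the skin signal within 30 minutes, but by 24 hours it can be back at diseased levels despite milder lesions.

Write in a final injection 30 minutes before euthanasia, and take thickness measurements before giving it. If that dose could disturb other readouts, use a separate cohort. Give vehicle on the same schedule, match the time since the last inflammatory treatment, and stagger the mice so that each has the same interval. Snap-freeze the skin immediately.

Extract in 2% SDS with protease inhibitors, load about 50 µg, and normalize the whole-lane signal to GAPDH. Verify that disease raises the signal before comparing tempol with vehicle, and state the interval in your report.

The evidence for this timing is thin, and the peak and duration are unknown. You can check them in your model by collecting both groups early, at an intermediate time and just before the next dose.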